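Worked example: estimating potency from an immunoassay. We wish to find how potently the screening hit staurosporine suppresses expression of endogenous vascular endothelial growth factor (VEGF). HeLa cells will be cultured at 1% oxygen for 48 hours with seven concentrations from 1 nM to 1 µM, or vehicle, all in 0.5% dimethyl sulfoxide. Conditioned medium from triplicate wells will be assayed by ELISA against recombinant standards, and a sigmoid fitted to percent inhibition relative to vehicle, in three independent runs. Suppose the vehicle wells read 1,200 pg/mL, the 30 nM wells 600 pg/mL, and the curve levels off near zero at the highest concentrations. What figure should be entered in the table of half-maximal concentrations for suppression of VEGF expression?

The ELISA responds to VEGF accumulated in the medium, which depends on secretion per cell, the number of living cells, and how long they survive. A halving from 1,200 to 600 pg/mL could come from any of these.

Staurosporine is a broad kinase inhibitor and a standard inducer of apoptosis. Over 48 hours, concentrations of roughly nanomolar to tens of nanomolar arrest or kill HeLa cells, and 1 µM should kill nearly all of them. Explaining the midpoint requires only a halving of the average number of secreting cells, which is entirely plausible at 30 nM. With no specific effect on VEGF expression at all, the experiment would still give a reproducible sigmoid falling to nearly zero. Some real suppression may occur, but normalising to vehicle cannot separate it from cell loss.

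No half-maximal concentration for suppression of expression should be entered. The entry should read "not determined, confounded by cytotoxicity", with about 30 nM noted only as the apparent midpoint for VEGF in the medium, most likely reflecting growth arrest and death. A valid figure requires parallel viable-cell counts, preferably a shorter exposure, and evidence that VEGF per viable cell falls at concentrations that spare general protein production.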